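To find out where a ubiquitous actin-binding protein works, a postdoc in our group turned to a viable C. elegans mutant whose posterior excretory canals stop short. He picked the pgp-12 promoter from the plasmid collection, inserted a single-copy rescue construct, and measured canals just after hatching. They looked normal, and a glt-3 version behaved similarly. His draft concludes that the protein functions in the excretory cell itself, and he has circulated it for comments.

The conclusion goes beyond the data. Both promoters have a reputation for excretory specificity, yet both drive reporters in other embryonic tissues. Canal length at hatching reflects embryonic activity, so protein made elsewhere could explain either rescue. Single-copy insertion does not rule this out. The extra expression is only a qualitative observation, and false rescue has not been demonstrated, which makes checking his own constructs the priority.

1. He should define when the protein must act, including embryonic outgrowth before the stage he scored.
2. He should image reporters for his exact fragments in whole embryos across that period, at matching copy number. Clean larvae cannot settle the matter.
3. If other cells express them, he should switch to the 785 bp upstream of the T28H11.8 start codon. This gives detectable expression only in the excretory cell, beginning at the threefold stage.
4. He should check onset against reporter images and single-cell RNA data. The transcripts appear hours after the cell's birth and may miss lumen initiation, making failed rescue or residual lumen after depletion ambiguous.
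5. He should test sufficiency by rescuing with the validated driver. For necessity, he should add ZF1 to the endogenous protein and express ZIF-1 from that driver, which removes maternal protein too.
6. He should compare hatching with and without the tag, because the embryo's own ZIF-1 degrades tagged proteins in early somatic cells. If the protein is needed then, the viable zif-1(gk117) background prevents that loss.
7. He should verify that the protein vanishes from the excretory cell but remains next door. Driver-only animals must have normal canals, and tag-only animals without a driver must hatch with normal canals. A worse defect with the tagged allele over a null suggests incomplete depletion.

For now, the draft can call the result consistent with excretory cell function, while stating that input from other embryonic tissues remains possible.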